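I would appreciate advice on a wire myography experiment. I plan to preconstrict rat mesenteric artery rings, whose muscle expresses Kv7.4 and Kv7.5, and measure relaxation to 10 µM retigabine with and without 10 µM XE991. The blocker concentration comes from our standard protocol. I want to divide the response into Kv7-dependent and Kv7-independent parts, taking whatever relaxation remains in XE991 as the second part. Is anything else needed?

Add some patch recordings, because tension cannot tell you whether XE991 has silenced the channels. At these concentrations, cloned Kv7.3/Kv7.5 is only about half inhibited, and retigabine lifts its current above the untreated level without any other target. Cloned Kv7.4 stays mostly inhibited. Your arteries might do either, and the literature is mixed from one group to the next.

Isolate myocytes from the same arterial branches and clamp a few near the potential of the constricted muscle. Measure Kv7 current in vehicle (Iv), in 10 µM XE991 when no further block develops (Ix), and after including 10 µM retigabine (Ir). Work out the surviving share, Ix/Iv, and the share of lost current regained, (Ir − Ix)/(Iv − Ix). Run the rings with matching exposures, and do not take a strong contraction to XE991 as proof of full block.

Pursue a Kv7-independent component if the rings relax while current remains nearly eliminated. If current returns, abandon the two-part split and report simply that relaxation persists in XE991.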